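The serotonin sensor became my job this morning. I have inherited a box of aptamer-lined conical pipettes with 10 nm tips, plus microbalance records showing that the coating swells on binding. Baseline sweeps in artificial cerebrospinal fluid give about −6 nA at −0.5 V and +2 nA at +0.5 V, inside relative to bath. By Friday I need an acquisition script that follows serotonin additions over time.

I should log the current at +0.5 V and look for a rise. The 6 nA side is tempting, but swelling does two things. It dilutes the layer's charge, weakening rectification, and it probably lets ions move through more easily. On the 2 nA side, both increase the current. On the 6 nA side, weaker rectification takes away roughly what easier transport adds, so I could miss the serotonin entirely. My script will report percentage change from baseline at positive bias, with a sweep after every addition to check that pattern.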